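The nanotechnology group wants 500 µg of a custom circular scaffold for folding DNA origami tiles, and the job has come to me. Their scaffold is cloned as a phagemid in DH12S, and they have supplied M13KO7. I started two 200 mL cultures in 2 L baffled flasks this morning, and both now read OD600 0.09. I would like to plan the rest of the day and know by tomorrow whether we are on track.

My most useful move is to wait. Scaffold yield depends on how many cells the helper infects at the start, and overnight growth will not make up a shortfall. Holding off until OD600 0.6, where the benefit levels out, should give several times more than infecting now.

Each flask will then contain 0.6 × 8 × 10⁸ × 200, or roughly 10¹¹ cells, so 3–5 × 10¹¹ pfu is enough, and more buys nothing. I will leave the flasks still for half an hour at 37 °C, shake for an hour and a half, and bring kanamycin to 75 µg/mL for overnight shaking.

Two good flasks could cover the request. If I need more, I will grow and infect another, because splitting infected cells into fresh broth risks losing the entire yield.

Tomorrow I will digest particles from 1 mL with SDS and proteinase K and look for a strong scaffold band on 0.7% agarose. Experience elsewhere is inconsistent, so I will also infect a small portion now, at the same helper ratio, and run it alongside.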